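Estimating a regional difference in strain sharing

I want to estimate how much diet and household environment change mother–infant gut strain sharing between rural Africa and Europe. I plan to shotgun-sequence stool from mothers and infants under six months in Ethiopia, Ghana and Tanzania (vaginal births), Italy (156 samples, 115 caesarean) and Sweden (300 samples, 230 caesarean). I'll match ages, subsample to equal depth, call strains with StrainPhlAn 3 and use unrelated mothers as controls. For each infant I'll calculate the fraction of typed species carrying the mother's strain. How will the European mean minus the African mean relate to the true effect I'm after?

I first need to ask what else separates these groups, and delivery mode stands out. Caesareans account for 345 of the 456 European samples, about 76%, and none of the African ones. Caesarean birth reduces transfer of maternal gut strains, particularly Bacteroides and often Bifidobacterium, and the deficit persists for months. Matching ages and depth won't remove it, and unrelated mothers only establish background sharing.

Could using a fraction of typed species protect me? It helps when a species is simply absent, but caesarean infants also acquire strains from other sources, which can enter the denominator without matching the mother. Later maternal transfer narrows the gap, though probably not enough under six months.

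As a rough illustration, if caesarean birth lowers sharing by 20 to 30 percentage points, it lowers the European mean by about 15 to 23 points. Even a 10-point deficit shifts it by nearly 8. That could equal or exceed the lifestyle effect.

So I expect the European mean minus the African mean to be biased downward, more negative than the true diet and household effect. It would exaggerate a real European deficit, create one where none exists, or hide or reverse a European excess. I would compare vaginal births only, using the 41 Italian and 70 Swedish samples with ages rematched, and estimate the caesarean effect separately within Europe. The remaining difference would be much closer to the target, though still a regional association that includes factors such as antibiotic exposure.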